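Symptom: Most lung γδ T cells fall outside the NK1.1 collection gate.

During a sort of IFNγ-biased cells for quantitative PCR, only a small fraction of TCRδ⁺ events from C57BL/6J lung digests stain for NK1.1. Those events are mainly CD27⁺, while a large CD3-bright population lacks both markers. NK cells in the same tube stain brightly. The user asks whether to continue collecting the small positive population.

Assessment: This is the expected pattern. An NK1.1 gate misleads in FVB/n mice, where the marker is higher on CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. These digests come from C57BL/6J mice, where it does enrich IFNγ-biased cells, and the CD27 staining agrees. The large negative population is probably Vγ6⁺, the most abundant lung γδ subset.

Action: Continue collecting live, single CD3⁺ TCRδ⁺ CD27⁺ NK1.1⁺ cells, with boundaries set by fluorescence-minus-one controls. If you need more RNA, pool additional lungs and leave the gate where it is.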